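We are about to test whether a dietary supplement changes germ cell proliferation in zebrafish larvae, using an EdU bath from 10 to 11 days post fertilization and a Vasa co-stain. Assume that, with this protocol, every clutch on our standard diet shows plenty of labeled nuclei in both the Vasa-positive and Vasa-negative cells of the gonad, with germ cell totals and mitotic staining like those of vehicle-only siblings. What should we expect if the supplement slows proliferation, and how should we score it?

The usual approach is to score EdU and trust labeled soma as the positive control, which is weak because soma cannot show that dividing germ cells would label. In larval zebrafish, immersion can leave multiplying germ cells unlabeled among well-labeled neighbors. When only the soma labels, one needs germ cell counts and phospho-histone H3 staining. Results differ between labs, so each setup has to be checked on germ cells that are multiplying.

On the facts you give, yours passes that check. The Vasa-positive cells themselves label in every clutch, and the bath does not reduce their numbers or mitotic staining.

Keep the dose, timing and detection unchanged. Process supplemented larvae together with age-matched siblings on the standard diet, and confirm that germ cells in those controls label in each run. Score blind, dividing EdU-positive germ cells by all germ cells for each larva. If the supplement reduces the share of germ cells entering S phase during the bath, expect a lower fraction. Go ahead with EdU as your readout.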